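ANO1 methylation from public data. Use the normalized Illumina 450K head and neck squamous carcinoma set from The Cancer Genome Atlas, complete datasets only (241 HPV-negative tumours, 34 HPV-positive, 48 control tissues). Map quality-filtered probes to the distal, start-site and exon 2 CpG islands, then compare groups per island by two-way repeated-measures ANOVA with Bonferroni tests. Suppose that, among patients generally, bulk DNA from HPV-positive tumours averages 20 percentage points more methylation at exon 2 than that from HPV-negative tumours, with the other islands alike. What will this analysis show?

Although you are starting from processed data, it is worth following what happened to the DNA. These tissues were mostly frozen, and freezing and extraction leave methylation intact. Bisulfite fragments DNA as well as converting it, and incomplete conversion can mimic methylation, but failures of a percent or so in both groups cannot conceal a 20-point difference. It also reads hydroxymethylcytosine as methylated, though that mark is generally too scarce in these carcinomas to matter.

Amplification, hybridization and fluorescent labelling add background and compress beta values somewhat, particularly for type II probes. Your filtering should remove probes that cross-hybridize or overlap common variants. Compression might reduce a true difference of 0.20 to roughly 0.15–0.18, but it would have to erase most of the signal to change the result.

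ANO1 also lies in 11q13, which is often amplified in HPV-negative tumours, so those samples can put more target on the beads. However, beta is the methylated fraction of total signal, so copy number largely cancels as a measurement effect. Amplification and stromal content could help explain why the groups differ, but your supposition concerns bulk DNA and already includes both.

Your analysis should therefore show higher exon 2 methylation in HPV-positive tumours, by about 0.20 in beta or slightly less, with little difference between tumour groups at the distal and start-site islands. Assuming a rough between-patient standard deviation of 0.15–0.20, groups of 34 and 241 give a standard error near 0.03–0.04, so the effect is around five or more standard errors. With probe as the repeated factor and group as the between-patient factor, expect a clear group effect at exon 2 and Bonferroni-significant contrasts at most of its probes. Where the controls fall is not determined by your supposition.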